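Arterial spin labelling is meant to map brain blood flow by magnetically tagging water in the blood. Its usual analysis sets the signal from cerebrospinal fluid to zero. Tagged water does reach that fluid, so the fit credits it to nearby grey matter and overstates the flow there.

Pollutant uptake by plastic is often fitted with one exponential starting from zero. Uptake commonly begins with a burst, which that curve can accommodate only by raising its rate constant. In both cases, a wrong fixed assumption is paid for by a fitted number.

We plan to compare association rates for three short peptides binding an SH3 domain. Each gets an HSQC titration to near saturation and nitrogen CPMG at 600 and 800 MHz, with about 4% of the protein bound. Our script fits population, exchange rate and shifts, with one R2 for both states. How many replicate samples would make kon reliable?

Replicates cannot reveal an error written into the script, because every fit will compensate in the same way. The shared R2 is our equivalent of the silent fluid or the zero start. Even a short, weakly binding peptide can exchange among bound conformations and raise the bound R2. Here the compensation happens to be downward: the bound population, pB, falls, so Kd can be about tenfold too high and kon too low, while the shift differences, |Δω|, remain correct. That size is known from only one domain. Settle the analysis before counting samples.

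1. Inspect each titration for binding-site peaks that stay weak near saturation.
2. Fix pB from the concentrations and the titration Kd, measured under matching conditions.
3. Fit both fields with separate free and bound R2 values.
4. Calculate koff = (1 − pB)kex and kon = koff/Kd.
5. Refit across the uncertainties in Kd and concentrations, and replicate whichever measurement limits kon most.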